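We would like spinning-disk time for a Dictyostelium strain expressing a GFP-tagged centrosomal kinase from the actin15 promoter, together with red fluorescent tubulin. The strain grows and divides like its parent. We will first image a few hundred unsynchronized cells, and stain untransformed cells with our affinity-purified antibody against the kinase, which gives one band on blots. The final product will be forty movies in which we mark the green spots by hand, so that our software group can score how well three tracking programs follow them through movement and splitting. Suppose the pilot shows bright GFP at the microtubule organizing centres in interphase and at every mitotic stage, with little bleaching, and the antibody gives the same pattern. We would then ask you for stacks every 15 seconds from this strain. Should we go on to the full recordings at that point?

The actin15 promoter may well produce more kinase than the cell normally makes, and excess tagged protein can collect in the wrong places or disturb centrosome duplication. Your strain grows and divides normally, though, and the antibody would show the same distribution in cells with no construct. That agreement would still leave the native distribution open. Excess fusion could linger at the centrosome while the antibody recognizes some permanent component hidden in the same blot band, and the two errors would look alike. Would either spoil these movies? Your software group needs spots that move and split, with human marks to score against. The reason a spot is green never enters that comparison.

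A marker that vanished during splitting would matter, but you are supposing bright GFP at every mitotic stage, with little bleaching. Red tubulin will also help you tell spindle poles from stray aggregates. Mitosis lasts several minutes or more, so 15-second sampling gives dozens of stacks, and with so few spots per cell a person should be able to link them reliably.

With that pilot I would book the full set using this strain. We need only keep exposures low and see that cells in the early recordings complete division, and the resulting movies should give the three programs a fair test.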